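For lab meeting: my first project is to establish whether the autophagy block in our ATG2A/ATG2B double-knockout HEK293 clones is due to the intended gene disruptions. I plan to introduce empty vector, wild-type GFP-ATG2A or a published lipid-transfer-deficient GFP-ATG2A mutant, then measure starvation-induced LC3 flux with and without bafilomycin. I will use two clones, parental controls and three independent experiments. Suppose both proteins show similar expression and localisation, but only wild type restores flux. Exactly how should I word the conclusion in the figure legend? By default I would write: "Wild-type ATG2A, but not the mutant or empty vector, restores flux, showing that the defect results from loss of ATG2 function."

Your sentence attributes the block to loss of ATG2 function, so the test is whether anything else could plausibly give the same rescue pattern.

The main alternatives are an off-target edit or a peculiarity acquired during cloning. Neither should be corrected by restoring ATG2A, and seeing rescue in two clones makes them less plausible still. Overexpressed protein can occasionally bypass an unrelated defect, but here you are replacing a known core autophagy factor in cells that lack it, and a similarly expressed and localised mutant fails. That failure, together with the empty vector, also argues against an effect of transfection, GFP or extra protein. The readout could mislead if you measured LC3-II alone, because it can accumulate when autophagy is blocked, but your comparison with and without bafilomycin distinguishes accumulation from turnover.

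You might also wonder whether you need to add back ATG2B. The two paralogues are largely redundant in this pathway, so either is expected to rescue. Your experiment does not establish what each disruption contributes separately, but "loss of ATG2 function" makes no such claim. Likewise, the mutant could be defective in something besides lipid transfer, which would matter if you wrote that the result proves lipid transfer is the essential activity. Your sentence stops short of that, and using the mutant as an inactive control does not depend on exactly why it is inactive.

With that result across three independent experiments, there is little risk that your wording overstates the evidence, and "showing" is justified. Keep it as you wrote it: "Wild-type ATG2A, but not the mutant or empty vector, restores flux, showing that the defect results from loss of ATG2 function."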